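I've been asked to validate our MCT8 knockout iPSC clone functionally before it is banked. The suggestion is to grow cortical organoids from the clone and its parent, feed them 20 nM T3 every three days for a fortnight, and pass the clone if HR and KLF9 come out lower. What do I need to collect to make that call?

RNA alone won't do. On such schedules, blocking MCT8 with silychristin raises these transcripts, possibly because unblocked cultures deplete their T3 between feeds. A knockout needn't behave likewise, so I can't count on either direction.

I'll add cell-free wells and assay medium T3 72 hours after the final full change, calculating loss as 1 − (culture T3/cell-free T3). Viability and transcripts will come from those same size-matched cultures, since dying organoids also consume less. If healthy knockouts remove less T3 than the parent, I'll bank the clone even with flat or higher expression.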